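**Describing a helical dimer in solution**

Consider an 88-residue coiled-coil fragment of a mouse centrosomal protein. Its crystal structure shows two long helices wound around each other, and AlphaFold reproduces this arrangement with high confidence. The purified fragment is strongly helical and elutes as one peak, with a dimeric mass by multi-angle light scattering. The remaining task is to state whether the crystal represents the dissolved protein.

This requires dimensions. Two hairpins forming a four-helix bundle have the same mass, and similar packing energies can mislead prediction and crystallisation alike. Collect size-exclusion-coupled small-angle X-ray scattering data, I(q). Take length from the maximum dimension of the distance distribution, and cross-sectional radius from ln[qI(q)] = constant − q²Rc²/2, keeping qRc below about 1.3. An extended dimer should measure roughly 130 Å (1.5 Å per residue), with Rc of 8–9 Å. Half that length with Rc of 10–14 Å suggests folding back. How often this happens is unknown, so measure each case.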